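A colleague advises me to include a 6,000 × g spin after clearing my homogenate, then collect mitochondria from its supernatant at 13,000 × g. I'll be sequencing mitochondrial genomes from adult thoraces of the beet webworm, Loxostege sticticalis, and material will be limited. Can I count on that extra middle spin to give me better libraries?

No, its advantage over going directly to 13,000 × g is unproven, and it costs some mitochondrial DNA. The whole procedure does work in the related moth Ostrinia nubilalis, where the final pellet's mitochondrial-to-nuclear ratio exceeds that of the nuclear-rich 6,000 × g pellet hundreds of times over. Split one cleared webworm homogenate, run both routes and save every pellet. Compare DNA yields and qPCR ratios of a mitochondrial to a single-copy nuclear gene. Keep the spin if it improves the ratio and leaves enough DNA, try it slower if yield suffers, and otherwise skip it.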